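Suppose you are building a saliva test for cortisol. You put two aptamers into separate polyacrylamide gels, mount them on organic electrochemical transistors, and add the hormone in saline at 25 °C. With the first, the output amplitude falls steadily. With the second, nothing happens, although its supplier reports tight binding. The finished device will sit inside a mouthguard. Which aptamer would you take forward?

Notice that you tested at 25 °C, and mouths are much warmer. Neutral cortisol evidently signals by refolding DNA and changing capacitance, even in dilute, salty gels. Temperature apparently alters that refolding, so the signal can disappear or flip while binding continues. You cannot choose yet. Titrate both aptamers, alongside nonspecific DNA, at 21, 25, 35 and 37 °C. Subtract each temperature's own blank and keep the sign. Take whichever stays strong in one direction at mouth temperatures. Few aptamers have been examined this way, so measure each one's polarity yourself.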